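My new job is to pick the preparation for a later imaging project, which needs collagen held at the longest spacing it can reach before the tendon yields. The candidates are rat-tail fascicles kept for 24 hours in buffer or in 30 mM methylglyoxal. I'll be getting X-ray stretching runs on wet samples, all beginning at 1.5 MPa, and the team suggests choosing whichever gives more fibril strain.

Before ranking anything, I need to compare the two sets of first-frame periods. This much methylglyoxal cuts the starting period, D₀, by nearly 2 nm in rat-tail tendon. Since strain is (D − D₀)/D₀, the treated preparation could win on strain without ever reaching a longer spacing, and spacing is what the imaging needs. If the starts differ appreciably, I'll put absolute D at yield in the table with strain and stress. I'll recommend methylglyoxal only if that period is clearly longer, and otherwise we'll use buffer.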